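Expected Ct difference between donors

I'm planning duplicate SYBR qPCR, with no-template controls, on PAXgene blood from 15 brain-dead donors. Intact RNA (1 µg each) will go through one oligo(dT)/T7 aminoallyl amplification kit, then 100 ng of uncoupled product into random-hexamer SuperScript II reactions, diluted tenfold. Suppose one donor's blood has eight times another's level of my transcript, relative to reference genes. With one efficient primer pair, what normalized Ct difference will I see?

Your transcript is first copied from its poly(A) tail and then transcribed by T7, and both steps can leave distant 5' sequence behind. That can distort comparisons between different amplicons, but you are following the same amplicon in equally intact RNA, so about the same fraction should survive in each donor. The same holds for each reference gene.

Could amplification or aminoallyl incorporation still treat donors differently? Globin RNA in PAXgene blood takes a variable share of the reaction, but it competes with both target and references, so normalization largely removes its effect. Aminoallyl-UTP comes from the same mix for every sample, and the uncoupled product can be reverse transcribed with random hexamers, with any modest loss shared across donors. The tenfold dilution is also common to all. Erasing your difference would take an eightfold bias specific to both donor and transcript, whereas with 1 µg of intact input I would expect residual shifts of roughly half a cycle or less.

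You should see a normalized difference of about three cycles, since log2 of eight is three, with the higher-expressing donor having the lower ΔCt.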